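Two arginines in the scaffold protein TKS5 are routinely mutated together to prevent lipid binding. The protein then fails to reach endosomes, so lipids seem essential. Yet losing lipid binding alone barely affects recruitment. The second substitution does the damage, by breaking association with a membrane protein.

Trypsinogen offers another example. Replacing its leading segment with a new cleavage site should change only which protease activates it. Yield and activity also drop, possibly because the segment assists folding, and the site is wrongly faulted. The first edit removes an overlooked function along with the intended one, and the second may do the same.

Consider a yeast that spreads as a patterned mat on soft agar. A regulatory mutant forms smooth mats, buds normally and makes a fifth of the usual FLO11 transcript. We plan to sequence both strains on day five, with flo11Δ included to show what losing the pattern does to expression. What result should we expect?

Again, a whole component is being removed to test one of its jobs, and the readout will sum the loss of them all. The deletion resembles the double mutant, pattern corresponds to lipid binding, and the overlooked function is probably feedback from Flo11. In fluffy colonies, flo11Δ alters many genes, including its own regulators, and mimics aneuploids that repress FLO11. We should therefore suspect that the two smooth strains will overlap substantially, exaggerating the influence of pattern, though this needs checking in mats.

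Loss of colony structure can itself leave expression nearly unchanged, so overlap with flo11Δ cannot establish a shape effect. Add two independent cis3Δ isolates, checking that they lose the pattern on soft agar while retaining most FLO11 expression. Otherwise, try other structural genes. A true response to shape should appear at similar size in every equally smooth strain, and the mutant with the smallest response gives the best estimate.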